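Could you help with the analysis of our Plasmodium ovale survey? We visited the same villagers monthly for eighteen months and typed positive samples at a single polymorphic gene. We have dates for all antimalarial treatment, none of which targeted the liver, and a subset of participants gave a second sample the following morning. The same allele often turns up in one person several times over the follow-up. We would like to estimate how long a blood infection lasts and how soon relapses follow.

The usual approach is to reconstruct hidden infection histories and quote the posterior means, but both of your answers would probably be too small. When a relapse can carry the earlier allele, a sustained infection resembles a chain of brief ones, and the model tends to prefer the chain. This is known from simulations of one family of vivax models with constant relapse rates and detectability. Your data share the ambiguity, but you will need to check its effect for ovale.

1. Build the model with an acquisition rate for each allele, a detection probability per sample, and relapse and liver-clearance rates. Use Weibull durations with mean d, shape k and scale d/Γ(1+1/k).
2. Set the detection prior from your next-morning pairs, since values for other species may not transfer.
3. Sample infection times, clearance times and parameters together by MCMC, accounting for treatment and the protection that follows it.
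4. Put most of your effort into a recovery test. Generate monthly data over a grid of durations, shapes, detectabilities and relapse rates, reaching several times your fitted duration. Refit with identical priors and graph estimates against the truth. Any true duration that produces an estimate like yours cannot be excluded.
5. Tally runs of consecutive positives and fit again with relapses switched off. Mostly lone positives and a similarly short estimate support brief infections, though missed detections shorten runs as well.
6. Discard every second visit and refit to see how much the schedule drives the answer.
7. Unless step 4 recovers long infections, describe d as a probable lower bound on the mean duration detectable by genotyping. Explain that relapses are probably later and rarer than fitted, and give individual recurrences only probabilities of being relapses.

Do not treat the top of the credible interval as a maximum, or multiply the result by a fixed correction. The true mean could be much longer.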